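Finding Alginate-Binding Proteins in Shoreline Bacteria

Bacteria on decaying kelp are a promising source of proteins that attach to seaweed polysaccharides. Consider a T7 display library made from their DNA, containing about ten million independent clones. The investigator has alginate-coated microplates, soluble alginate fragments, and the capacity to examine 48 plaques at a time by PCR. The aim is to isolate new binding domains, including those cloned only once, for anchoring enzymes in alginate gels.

The most consequential choice is the number of rounds. Net enrichment on a glycan surface can be just 10- to 15-fold per round, even with multivalent display. After the customary three rounds, a clone starting at 10⁻⁷ has only about a 1% chance of appearing among 48 plaques.

Begin by calculating n = log(target odds / starting odds) / log(E). The odds for a clone fraction f are f/(1−f), and E is enrichment per round, including amplification. Reaching 10% here takes about six rounds, so schedule eight.

The provisional E rests on limited evidence. Calibrate it by diluting a known binder into insertless phage at several ratios, down to 10⁻⁷, and following it through successive rounds by plaque PCR.

For the selection, use about 3,000 copies per clone, or 3 × 10¹⁰ phages. Bind overnight at 4°C in the first round and for two hours at 37°C subsequently. Wash six times with Tween-containing buffer and three times without. Switch between 3% BSA and 5% skim milk every two rounds to discourage blocker binders. Elute with the soluble fragments for one hour at 37°C. Titer a small portion, amplify the remainder, and archive every round.

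Look for recurring insert sizes and confirm them by sequencing, because titers alone cannot show which clones are rising. A clone appears among N plaques with probability 1−(1−f)^N, so early samples without repeats are expected.

Finally, test purified proteins, preferably in a multivalent assay that can detect weak binding. Some enriched clones will not bind, and the eluting sugar does not establish specificity.

Prolonged selection may leave only a few sequences, largely from abundant organisms, and cannot rescue a clone that competitors outpace. A higher measured E or a deep-sequencing readout can justify a shorter schedule.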